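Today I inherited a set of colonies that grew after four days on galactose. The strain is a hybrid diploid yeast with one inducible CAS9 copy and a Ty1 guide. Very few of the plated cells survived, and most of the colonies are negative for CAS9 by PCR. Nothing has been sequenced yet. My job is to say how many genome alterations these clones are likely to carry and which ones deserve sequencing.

I will sequence the negatives along with the positives. A missing band does not mean a cell was never cut, because cutting promotes the very events that remove a heterozygous gene. These clones probably changed a little, lost CAS9 and then stabilized.

My forecast is therefore about three alterations apiece, not counting aneuploidy, just as for a pulse of two to four hours. I will not scale that up for four days. That figure has thin support, so I will remove the guide plasmid and sequence a pilot, scoring the selected CAS9 loss separately.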